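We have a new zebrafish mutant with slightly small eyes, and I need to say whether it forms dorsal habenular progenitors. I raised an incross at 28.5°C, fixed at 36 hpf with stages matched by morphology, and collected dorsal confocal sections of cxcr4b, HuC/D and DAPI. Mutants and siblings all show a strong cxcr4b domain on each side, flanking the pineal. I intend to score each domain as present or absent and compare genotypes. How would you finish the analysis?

Reading paired cxcr4b domains as habenulae is the standard approach, and it goes wrong in embryos of around 28 hpf. At that age the visible pair consists mostly of pineal projection neurons, which can remain in a mutant that lacks habenular progenitors. Your embryos were fixed at 36 hpf, when habenular expression is well established, and your domains lie outside the pineal. Go ahead and score them as you intended.

1. Code the files so that you cannot see the genotypes. Crop the eyes from the scoring images, since their size could give the mutants away.

2. Go through each stack with the DAPI and HuC/D channels for orientation, and record cxcr4b as present or absent in the left and right habenula. Keep the two sides in separate columns so that a one-sided change is not lost.

3. Apply one rule for excluding damaged or badly tilted specimens. If any embryo looks blank on closer inspection, check its retinal cxcr4b in the uncropped image or on the slide before accepting the score.

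4. Decode the files and confirm that essentially all the siblings were scored positive, as your first inspection suggests.

5. For each genotype, report how many embryos have both domains, one or neither, along with the total examined. Show representative sections with identical display settings.

If blind scoring agrees with what you describe, you can write that cxcr4b-positive dorsal habenular progenitors are present in the mutant at 36 hpf. You need no additional time point to support that statement.

Keep the claim to what you measured. Presence does not establish that cell numbers are normal or that the cells later differentiate, and the ventral habenula comes from a different pool. Those are separate questions, and the images you already have can answer the one you asked.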